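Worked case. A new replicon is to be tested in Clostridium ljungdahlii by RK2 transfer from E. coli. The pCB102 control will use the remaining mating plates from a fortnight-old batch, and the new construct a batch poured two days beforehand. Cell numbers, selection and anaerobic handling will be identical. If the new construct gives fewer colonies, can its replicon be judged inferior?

The two groups differ in the surface on which their cells meet. Any process requiring prolonged contact may be sensitive to this, because a surface that soaks up liquid probably packs the partners together, while a wet one leaves them loose.

Here the control gets the older, drier agar, which favours transfer in this system. The new replicon is handicapped, and a perfectly useful one might be discarded. A lower count would not establish inferiority.

Water on the mating plate must be both low and equal. Give both constructs plates from one batch, aged two weeks and made anaerobic. For each mating, concentrate about 40 mL each of recipient and donor into a total near 100 µL, spread it, and leave it unbagged to dry fully over 12–20 hours. Then compare transconjugants per recipient in triplicate.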